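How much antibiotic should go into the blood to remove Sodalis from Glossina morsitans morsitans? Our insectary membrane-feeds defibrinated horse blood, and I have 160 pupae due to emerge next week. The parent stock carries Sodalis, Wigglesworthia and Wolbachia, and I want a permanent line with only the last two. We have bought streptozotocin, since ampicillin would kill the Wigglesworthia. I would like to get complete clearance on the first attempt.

Most people would pick a strong dose and check that Wigglesworthia survives. It does survive at 2.5–20 µg/ml, yet the ovaries waste away, leaving you at most one larva per female for life. Use just 0.5 µg/ml in every meal, about every 48 hours, from emergence onward through breeding. Mothers then stay productive, and you look for clearance in their offspring by qPCR and culture. This dose rests on experience with a single colony, so save all pupae and compare larvae per surviving female with untreated flies for at least two cycles.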